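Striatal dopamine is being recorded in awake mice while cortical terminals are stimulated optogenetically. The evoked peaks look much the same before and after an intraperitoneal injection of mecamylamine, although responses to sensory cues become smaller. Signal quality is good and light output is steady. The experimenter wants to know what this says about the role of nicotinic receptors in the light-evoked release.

This pattern does not exclude nicotinic dependence. Systemic doses as high as 10 mg/kg can reduce sensory responses while sparing optogenetic ones.

Change the route. Through an optofluid cannula at the recording site, infuse mecamylamine (2 µg/µL, 0.06 µL/min, 10 minutes) between identical stimulation blocks. Express the second block's peak as a percentage of the first, and compare with saline infusion in the same mice. Look for a loss of slightly over half.

These settings are only lightly tested and may affect NMDA receptors, so confirm that stimulation still evokes acetylcholine.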